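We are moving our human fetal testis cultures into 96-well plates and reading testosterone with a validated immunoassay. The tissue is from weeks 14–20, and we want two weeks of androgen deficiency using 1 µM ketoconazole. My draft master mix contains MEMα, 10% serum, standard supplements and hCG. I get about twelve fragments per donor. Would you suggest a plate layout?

Change the master mix first by taking out the hCG. Whatever the vessel or assay, stimulating Leydig cells can obscure a partial block of steroid synthesis, so your treated wells might never become deficient. Tissue at weeks 14–20 supplies enough testosterone on its own for inhibition to show in pooled medium.

For the first donors, use four groups of three fragments, all at 0.1% DMSO:

- Row A receives vehicle.
- Row B receives 1 µM ketoconazole.
- Row C receives 1 IU/mL hCG to confirm responsiveness.
- Row D receives both agents.

Exchange all medium every 48 hours, building one 14-day pool per well. Keep volumes small and make sure the pools fall within your assay's range.

Your main result is 100 × (1 − mean B/mean A) for each donor, supported by a paired test across donors. Plan for a decrease of somewhat under half.

Support for hCG interference is limited, and laboratories do not all agree. Comparing D with C lets you check whether suppression survives stimulation in your plates.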